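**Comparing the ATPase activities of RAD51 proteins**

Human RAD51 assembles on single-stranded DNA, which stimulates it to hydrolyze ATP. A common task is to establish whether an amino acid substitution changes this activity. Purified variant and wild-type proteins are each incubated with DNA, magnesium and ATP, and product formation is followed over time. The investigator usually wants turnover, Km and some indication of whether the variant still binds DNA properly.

The most consequential choice is the ratio of DNA to protein. Activators are customarily supplied in excess, but that habit fails here. With 2 μM human RAD51 on long circular ssDNA in 1 mM magnesium, wild-type activity rises to a peak and then declines as DNA is added. For at least one variant, a turnover deficit approaching twofold at 3 nucleotides per protomer all but disappears in excess DNA. Other DNAs and buffers should be checked for the same behavior.

**Measure kinetics at 3 nucleotides per protomer.** Combine 2 μM RAD51 with ssDNA at 6 μM nucleotides. Vary ATP, fit the initial rates to the Michaelis–Menten equation, and calculate turnover as Vmax/[RAD51].

**Validate any larger amount of DNA.** Assay both proteins at 2 μM with 1 mM ATP across 0, 1.5, 3, 6 and 30 nucleotides per protomer. DNA storage buffer should contribute a small, constant volume. Lengthen the series if activity is still increasing or a higher working concentration is intended. Where wild type reaches a plateau and the gap is preserved, that variant may be assayed with excess DNA inside the range examined. Where wild type declines or the gap contracts, work at the wild-type optimum.

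**Determine binding independently.** Coincident peaks have not been shown to demonstrate equal affinity, and at this protein concentration they may reflect only stoichiometry. Titrate protein against fixed DNA in a gel shift and compare the amounts required to form complexes. The size of the shift is a poor guide, since added negative surface charge can leave coated DNA running close to free DNA.

**Treat strand exchange as a separate property.** A protein that turns over ATP slowly may still exchange strands about as well as wild type, so exchange requires its own assay.

For a new variant, begin with an ATP series at 2 μM protein and 6 μM nucleotides, accompanied by a gel shift.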